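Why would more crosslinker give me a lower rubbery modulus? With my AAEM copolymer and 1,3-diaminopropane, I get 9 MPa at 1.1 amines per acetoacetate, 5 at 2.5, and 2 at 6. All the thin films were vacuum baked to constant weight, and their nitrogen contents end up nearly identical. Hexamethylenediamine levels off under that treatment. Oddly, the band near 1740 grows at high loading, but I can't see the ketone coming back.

My best bet is that excess 1,3-diaminopropane costs you crosslinks by cyclising. At high loading, much of it attaches by one end, and the free amine can fold back onto its own enamine to form a six-membered aminal. This uses up an acetoacetate without linking chains, can survive vacuum baking, and gives an unconjugated ester near 1740 without a ketone. Hexamethylenediamine cannot readily close such a ring, so its excess exchanges out and the bridges reform.

Nitrogen content can look stoichiometric while this happens and says little about bridging, so trust the modulus or swelling. The aminal is probable rather than proven. It might also split into a volatile cyclic amidine and a plain acetate on the polymer, which would give the same ester band.

In the films, the enamine bands near 1650 and 1600 should fall as 1740 grows. Growth near 1240 also fits aminal, though your methacrylate esters may mask it. For a clearer test, heat ethyl acetoacetate with six amine equivalents in a pressure-rated vial at your bake temperature, then run NMR. A quaternary carbon around 65 to 70 ppm suggests aminal, while ethyl acetate indicates cleavage. Run hexamethylenediamine alongside, and look for amidine in your oven's cold trap.

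For the next batch, stay at 1.0 to 1.2 amines per acetoacetate and gel at room temperature before baking as gently as possible. Further baking is unlikely to recover the lost sites. If you need spare amine for exchange, use hexamethylenediamine, and avoid ethylenediamine, which may also cyclise.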